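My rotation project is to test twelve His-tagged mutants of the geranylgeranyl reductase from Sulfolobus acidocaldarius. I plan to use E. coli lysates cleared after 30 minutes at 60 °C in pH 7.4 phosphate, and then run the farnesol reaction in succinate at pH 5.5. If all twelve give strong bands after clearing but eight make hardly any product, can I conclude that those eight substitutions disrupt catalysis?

You can't conclude that yet. Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, so strong bands at pH 7.4 don't show that your reactions contain dissolved enzyme. This has only been noted in passing, and heating itself may not be responsible.

Purify the mutants and wild type from unheated lysate on cobalt resin, eluting with EDTA at pH 7.4 before acidifying. That route gives active reductase that stays soluble at pH 5.5. Repeat the assay, and suspect a catalytic defect only where a mutant remains dissolved but still makes little product.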